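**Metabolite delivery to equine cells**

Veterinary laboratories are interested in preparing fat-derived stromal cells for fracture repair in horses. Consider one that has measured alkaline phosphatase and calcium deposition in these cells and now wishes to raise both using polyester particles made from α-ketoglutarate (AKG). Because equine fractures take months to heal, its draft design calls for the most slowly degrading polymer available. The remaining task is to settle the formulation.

Cell tolerance should govern the choice of diol, because engulfed particles liberate one diol for each AKG. In pre-osteoblasts, hydrophobic 1,10-decanediol can turn the intended stimulus into inhibition, and its particles also worsen macrophage inflammation. Particles based on 1,8-octanediol support differentiation, especially when small and made more hydrophilic. Begin by heating equimolar octanediol and AKG at 120 °C under vacuum for 36 hours. This thinly supported ranking may differ in horses, so confirm that both markers exceed untreated, diol-only and size-matched PLGA controls, and screen resting and lipopolysaccharide-stimulated macrophages.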